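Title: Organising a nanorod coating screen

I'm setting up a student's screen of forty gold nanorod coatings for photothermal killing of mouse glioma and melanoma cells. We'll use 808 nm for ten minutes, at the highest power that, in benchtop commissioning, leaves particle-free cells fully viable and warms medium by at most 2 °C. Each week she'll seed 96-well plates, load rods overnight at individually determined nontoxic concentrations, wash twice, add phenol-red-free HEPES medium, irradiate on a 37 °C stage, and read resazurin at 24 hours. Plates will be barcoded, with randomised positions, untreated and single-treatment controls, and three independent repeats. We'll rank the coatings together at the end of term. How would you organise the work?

Before drawing up a calendar, let's trace where the light goes. Medium and cells absorb weakly at 808 nm, so most of the beam passes through the well and reaches whatever is underneath. During commissioning that is the benchtop arrangement, but during the screen it is a heated stage. If that surface is dark or anodised, it could absorb the beam and warm the plastic directly beneath the cells. A reflective surface could instead send light through them again.

The starting temperature matters too. A 2 °C rise from 37 °C should be tolerable for ten minutes, but any additional heating has much less headroom than it would at room temperature. The stage's thermostat could miss a local hot spot. Laser-only controls would reveal outright killing after we had spent the plates, yet could look healthy while background heat boosted the apparent effect of the rods.

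Other concerns seem smaller. Two washes and rod-only controls largely cover free particles, coating toxicity and resazurin interference. Unequal loading concentrations and uptake are acceptable because we are ranking performance at a tolerated dose. HEPES limits pH drift, and its familiar phototoxicity mainly involves much shorter wavelengths.

Then we have time. With a single beam, forty coatings on two lines take roughly thirteen hours per repeat, even at one well each. Full plates would sit out for hours, and the work must span weeks in which rods, cells and laser output can drift. Randomised positions and negative controls cannot show whether photothermal killing stays comparable between sessions.

I would keep the screen with two changes. First, we commission the power on the actual 37 °C stage, using the final plate, lid and volume, and checking well-bottom temperature and viability. Second, we run short sessions, each containing the same stable reference rod, with each coating's repeats spread across the term. I am fairly confident both are worthwhile, although the heating risk depends on the stage's construction.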